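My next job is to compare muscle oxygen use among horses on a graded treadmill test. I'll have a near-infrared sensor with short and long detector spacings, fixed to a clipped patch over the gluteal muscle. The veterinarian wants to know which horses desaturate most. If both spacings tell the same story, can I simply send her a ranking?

A quick ranking could credit muscle for differences that come from its covering. In lean human cyclists, rectus femoris saturation falls less under thicker fat even while spacings agree, and agreeing readings can share an error. That isn't established for a horse's gluteal, so I'll check here.

I'll measure fat depth beneath each sensor and plot every horse's fall, from walking to the final stage, against it, keeping sex and fitness alike where possible. If falls dwindle with depth, I'll try adjusting for depth first. The veterinarian will get that plot along with any ranking.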